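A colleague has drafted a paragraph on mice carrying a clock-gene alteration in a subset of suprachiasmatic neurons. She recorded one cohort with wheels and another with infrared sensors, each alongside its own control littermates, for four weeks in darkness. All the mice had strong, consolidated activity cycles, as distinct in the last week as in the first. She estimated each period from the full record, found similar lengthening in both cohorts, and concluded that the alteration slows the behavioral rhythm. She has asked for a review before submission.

The analysis supports her conclusion. Two recording systems and whole-record scoring would concern me if the mutants were only marginally rhythmic. With Bmal1 loss in vasopressin neurons, a weak rhythm usually survives in home-cage motion, whereas the wheel rhythm tends to vanish after around 10–20 days of darkness. In that situation the choice of device and dates can determine the verdict, and early cycles can conceal a late loss. Reports of this differ among laboratories, which is why one should look at the last week of one's own records.

Her last week is as clear as her first in every mouse and on both devices. There is no fading rhythm for the full-record estimate to hide, and robustly rhythmic mutants are expected to show similar period changes in the two assays.

She should keep one period per animal, calculate the mutant-minus-control difference within each cohort, and present both differences with confidence intervals and representative actograms. The paragraph can go forward without further recording or rescoring.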